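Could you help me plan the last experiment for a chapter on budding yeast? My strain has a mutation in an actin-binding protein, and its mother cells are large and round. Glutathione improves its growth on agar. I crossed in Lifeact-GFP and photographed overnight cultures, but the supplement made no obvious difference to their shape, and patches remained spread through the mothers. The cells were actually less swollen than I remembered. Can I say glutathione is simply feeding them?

Your cells looked less swollen after you crossed in Lifeact, and that needs explaining first. The reporter alters actin dynamics and can partly correct shape, leaving glutathione little to do. Dispersed patches do not clear it, because they can persist while shape improves. The evidence is qualitative and comes from one fission yeast mutant, so test it as follows.

1. Return to the untagged mutant and confirm that glutathione helps in your imaging medium. A benefit over days on agar may be absent overnight in liquid. Stain with calcofluor, and score mother width, neck width, septal abnormalities and intensity separately.

2. Compare wild type and mutant, each with and without Lifeact and glutathione, using matched backgrounds. This is the essential experiment, and growth curves cannot replace it. If the untreated mutant looks more normal when tagged, Lifeact is suppressing the defect.

3. In each biological replicate, calculate R = untreated mother width − treated mother width, then M = R(untagged) − R(tagged). Report mean M with a confidence interval. If Lifeact moves the baseline or response, rely on untagged cells and view actin with phalloidin.

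4. To test feeding, delete a glutathione-degrading enzyme, such as the dipeptidase Dug1, and measure growth across twofold dilutions. A higher required dose points to breakdown products, and stronger rescue points to intact glutathione. No change is ambiguous, since other breakdown steps may suffice.

5. Repeat the imaging in that background at an effective dose, because a shape effect may emerge only when breakdown is impaired. Include untreated double mutants, as the deletion alone might improve shape.

6. Supply glutamate, cysteine and glycine instead, and separately delete the importer Opt1. If intact glutathione acts inside cells, the amino acids should rescue poorly and importer loss should abolish rescue.

Masking would not prove that Lifeact and glutathione share a mechanism. If clearly swollen untagged cells grow better yet stay swollen, the reporter does not explain your negative result.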